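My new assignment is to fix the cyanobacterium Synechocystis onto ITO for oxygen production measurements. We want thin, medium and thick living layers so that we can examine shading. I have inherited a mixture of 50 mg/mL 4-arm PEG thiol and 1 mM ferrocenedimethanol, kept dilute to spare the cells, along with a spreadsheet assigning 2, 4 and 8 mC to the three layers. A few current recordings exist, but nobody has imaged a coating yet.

Before I use that spreadsheet, I need to know whether this mixture thickens at all with living cells in it. I think of the balance as crosslinking rate ∝ oxidant supply rate − competing consumption rate. Cells probably reduce the oxidized mediator and send it back to the electrode, so a healthy current proves little. If 1 mM barely covers that loss, my three charges will produce three almost identical smears, and the shading experiment will be meaningless.

For E. coli in this polymer, trouble starts around 2 mM, and modest cell density offers no protection. I cannot assume that number for a photosynthetic organism, so I will calibrate with our cells under constant lighting.

First, I will label about 0.1% of the PEG with a green dye, which will show gel boundaries separately from the cells' red autofluorescence. I will also hold the loading delay constant so that settling does not distort the counts.

Second, I will deposit at +0.8 V, beginning with 5 mM and working down through 3, 2, 1 and 0.5 mM, each for 15, 60 and 120 s. I will rinse the coatings and collect confocal stacks.

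Third, I will give each concentration its own plots of thickness and trapped cells versus Q = ∫I dt. At matching charges, I will compare the coatings and their mean current densities, Q/(area × time). Where thickness stays level, I will raise the mediator concentration. Extra voltage is unlikely to help, and much longer runs are untested. Because diversion has only been inferred, I will also try a failing mixture with inert beads of similar size. Gel there would implicate the cells.

Finally, well above our threshold, I will make the three layers by varying time. Doubling thickness should take roughly four times as long, and I should not count on exceeding 100 µm.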